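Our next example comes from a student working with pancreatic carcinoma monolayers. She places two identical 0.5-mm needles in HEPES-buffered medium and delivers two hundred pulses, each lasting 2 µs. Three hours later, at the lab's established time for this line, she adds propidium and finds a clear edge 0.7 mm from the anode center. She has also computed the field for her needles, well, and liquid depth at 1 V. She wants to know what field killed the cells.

Can she trust that calculation? Recall when it fails. Lethal trains of unipolar pulses lasting around 100 µs or more can wrap a thin cathode in gas, which diverts current in ways the model misses. That is when we widen the cathode. Her pulses last just 2 µs, and matching thin needles are suitable at 10 µs or less. She can keep her electrodes and her data.

Her timing is fine too. Three hours lets temporarily permeable cells reseal, and comes before overnight detachment and repopulation can shrink the lesion.

So she proceeds as usual. She takes her 0.7-mm radius at right angles to the line joining the needles, looks up the field per volt there, about 5 µm above the plastic, and multiplies by her applied voltage. That is the monolayer's lethal threshold for this pulse duration, number, and rate.

Experience varies among laboratories, so make the routine checks when you do this. A second voltage should move the edge but return the same threshold, and a thermochromic sheet will reveal heating.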